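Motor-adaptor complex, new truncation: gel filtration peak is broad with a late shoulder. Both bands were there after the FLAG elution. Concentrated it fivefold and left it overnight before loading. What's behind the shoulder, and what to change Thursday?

The shoulder is most likely free subunit from a complex that is dissociating on the column, perhaps because the truncation removed part of the interface. Both bands in the FLAG eluate show that they bind, but the tagged subunit could also be in excess. Overnight proteolysis comes next. Aggregation from concentrating could broaden the front, but would not normally give a late shoulder.

Before Thursday, run the fractions on a gel beside the FLAG eluate and any leftover load. One intact subunit trailing through the peak suggests dissociation or excess, while new smaller bands mean clipping. Reinject the early part of the peak: if the shoulder returns, the complex is dissociating.

On Thursday, keep everything cold, include protease inhibitors and load the same day. Concentrate only enough for a small injection (500 µL or less on a 24 mL column), and spin for ten minutes at top speed first. Use 100 to 150 mM salt if the motor tolerates it, with 1 mM MgCl2 and 0.1 mM ATP. Hold a little back overnight to test the wait.

If it still separates, add a two- to threefold excess of the smaller partner or return to a longer construct. For structural work, mild crosslinking is another option.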